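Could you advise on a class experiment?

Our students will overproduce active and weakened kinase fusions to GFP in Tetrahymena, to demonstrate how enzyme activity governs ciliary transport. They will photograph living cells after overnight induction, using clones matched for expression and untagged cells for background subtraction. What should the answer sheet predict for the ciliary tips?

Most people would worry about autofluorescence, but your untagged cells cover that.

My concern is that one labelled form represents each protein. Added bulk or stickiness can alter a protein's behaviour, and unequally between variants. Some light-driven ion pumps, for instance, lose their current when a fluorescent protein is attached, while others are unaffected.

Your students may see bright tips only in the mutant. However, GFP could be retaining it there, probably through self-association at high local concentration, and they would mistake this for transport control.

A tag can produce that mutant-specific picture even with matched expression. Before writing the answer, fuse both kinases to an unrelated monomeric protein such as mCherry, changing nothing else. Confirm wild-type activity and compare tip-to-shaft intensity across all four strains. Teach the accumulation as kinase biology only if both tags show it.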